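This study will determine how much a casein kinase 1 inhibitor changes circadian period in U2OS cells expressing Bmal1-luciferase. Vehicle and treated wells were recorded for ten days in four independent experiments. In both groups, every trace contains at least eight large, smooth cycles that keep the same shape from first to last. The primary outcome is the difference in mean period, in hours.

Eight large cycles of unchanging shape make period straightforward to measure here. The choice of estimator becomes a concern when a recording holds only a few shallow cycles whose shape varies. Fits, peaks, troughs, and crossings can then give opposing treatment effects and must be compared separately. In these traces, the landmarks keep their places within each cycle. Even a one-hour error in the final peak would be spread over seven intervals, contributing under ten minutes. We will therefore use one conventional estimator.

1. We will discard spikes and the initial 12 hours, subtract a centered 24-hour running mean, and use the same time window for all wells.

2. We will fit y = A·exp(−kt)·cos(2πt/τ + φ) to each well and inspect the residuals as routine quality control.

3. We will compare mean τ between groups using 10,000 permutations of treatment labels within experiments.

4. We will report the difference, its 95% confidence interval, and its p-value, interpreting a significant increase as lengthening and a significant decrease as shortening.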